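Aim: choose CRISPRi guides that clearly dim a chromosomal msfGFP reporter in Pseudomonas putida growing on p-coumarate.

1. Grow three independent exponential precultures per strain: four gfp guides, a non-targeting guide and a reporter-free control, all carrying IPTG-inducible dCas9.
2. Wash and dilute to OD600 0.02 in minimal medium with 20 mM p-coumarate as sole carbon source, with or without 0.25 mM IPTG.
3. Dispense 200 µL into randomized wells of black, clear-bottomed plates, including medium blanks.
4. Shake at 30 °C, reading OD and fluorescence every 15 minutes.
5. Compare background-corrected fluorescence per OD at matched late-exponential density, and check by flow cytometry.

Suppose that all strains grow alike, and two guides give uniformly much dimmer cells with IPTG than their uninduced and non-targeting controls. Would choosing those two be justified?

Because msfGFP is stable, repression will only show as existing protein is diluted by growth, so I start by counting doublings. Going from OD 0.02 to roughly 0.5 allows between four and five. Even if dCas9 takes a generation to become effective, inherited fluorescence per cell could fall to around a tenth of its starting level. That floor might obscure the difference between two excellent guides, but it leaves plenty of room to recognise clear dimming.

Will the medium support that much growth? Twenty millimolar p-coumarate is about 3.3 g per litre, enough for very roughly 1.5 g of dry cells per litre, or an OD of several units. It may cause a lag, but the strains grow alike and are compared at matched density. IPTG is not appreciably consumed, and the supposed response shows that induction was sufficient. Oxygen could become limiting in 200 µL wells and slow chromophore maturation, yet equally dense controls growing at the same rate would suffer equally.

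I also wonder about the optics of so much aromatic substrate. Coumarate absorbs strongly in the ultraviolet, but very little near 485 and 510 nm, where GFP is normally measured. Pyoverdine or coloured intermediates could contribute background, which the reporter-free strain accounts for. Flow cytometry then measures individual cells largely apart from their medium, so a uniform downward shift there is hard to explain by absorption in the well.

Finally, I consider whether something other than targeting could dim the cells. A general effect of IPTG or dCas9 would appear with the non-targeting guide. A damaged reporter would be dim without induction too, and substantial escape would leave a bright subpopulation. Leaky dCas9 expression would tend to shrink the induced difference, making the comparison conservative.

I see little risk that these results would mislead, and I am confident that choosing those two guides is justified for dimming this reporter on p-coumarate. I would go ahead as planned.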